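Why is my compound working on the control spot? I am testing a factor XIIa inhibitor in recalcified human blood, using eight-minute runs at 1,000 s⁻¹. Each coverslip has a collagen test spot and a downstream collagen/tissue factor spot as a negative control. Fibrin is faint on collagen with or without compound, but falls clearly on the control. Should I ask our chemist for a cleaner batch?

That pattern alone is no reason to blame the batch. Fibrin on immobilised tissue factor can still depend partly on factor XIIa, while plain collagen barely clots in eight minutes, leaving little to inhibit. Promote your control to primary test surface, and report vehicle minus treated coverage per donor on both spots, with baselines.

Not every lab sees this, so run corn trypsin inhibitor alongside, at 40 µg/mL from collection. If it also lowers fibrin there, your result fits on-target action. If it does nothing, retitrate the tissue factor before judging your compound.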